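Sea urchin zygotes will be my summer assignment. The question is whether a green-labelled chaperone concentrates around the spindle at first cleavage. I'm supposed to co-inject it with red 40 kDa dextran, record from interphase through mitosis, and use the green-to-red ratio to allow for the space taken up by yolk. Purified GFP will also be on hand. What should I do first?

I need to see whether the dextran deserves to be a reference. In early C. elegans embryos, it becomes concentrated in the spindle region after the nuclear envelope breaks down, so ratios against it underestimate enrichment. I can't assume urchins do likewise, but if they do, I could divide away my answer.

I'll therefore inject a few zygotes with dextran and plain GFP, and compare their spindle-to-cytoplasm ratios after breakdown, once GFP is steady. Agreement near one lets me keep the dextran. A clear difference in either direction rules it out. Equal values above one send me to investigate accessible volume or optics.

If it fails, I'll divide spindle intensity by the chaperone's early embryo intensity and compare with GFP separately. Polyethylene glycol would be my first replacement tracer, facing the same trial.

My bench partner asks, "Does anyone know why dextran does that in worms?"

The cause is still open. It could be the polymer's chemistry or the attached dye. Either way, I'll test the exact conjugate I intend to use on day one.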